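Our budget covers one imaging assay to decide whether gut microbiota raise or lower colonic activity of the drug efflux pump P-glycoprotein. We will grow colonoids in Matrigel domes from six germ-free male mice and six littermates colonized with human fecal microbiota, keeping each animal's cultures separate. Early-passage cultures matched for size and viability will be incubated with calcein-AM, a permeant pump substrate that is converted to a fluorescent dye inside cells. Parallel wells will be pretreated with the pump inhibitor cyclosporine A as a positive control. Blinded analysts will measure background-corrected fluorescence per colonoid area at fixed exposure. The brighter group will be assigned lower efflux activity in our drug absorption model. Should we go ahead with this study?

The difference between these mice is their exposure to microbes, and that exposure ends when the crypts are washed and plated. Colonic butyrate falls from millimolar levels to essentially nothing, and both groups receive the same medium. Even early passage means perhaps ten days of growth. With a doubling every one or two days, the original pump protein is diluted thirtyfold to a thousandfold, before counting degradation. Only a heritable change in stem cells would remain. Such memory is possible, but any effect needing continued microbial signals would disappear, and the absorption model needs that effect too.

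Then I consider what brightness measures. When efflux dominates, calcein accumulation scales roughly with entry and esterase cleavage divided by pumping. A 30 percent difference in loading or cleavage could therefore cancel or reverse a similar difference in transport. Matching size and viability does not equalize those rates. Nor would normalizing to cyclosporine reliably help. Suppose cleavage, passive escape and pumping have rates of one, one and four. A sixth of the ester becomes dye, rising threefold with inhibition. Now raise cleavage to four and pumping to six. Over a third becomes dye, and inhibition raises it only 2.2-fold. Both readings suggest weaker efflux although pumping has increased.

Whether microbes really shift cleavage is beyond deduction. Limited experimental evidence suggests that they can strongly induce colonic esterases, and a lysate hydrolysis assay would show whether that survives plating. Moreover, these colonoids export into an enclosed lumen, so substrate can leave the cells without leaving the image.

I would not fund this version, and I am sure its readout is ambiguous. Spend the assay on rhodamine 123, which is already fluorescent, measuring inhibitor-sensitive accumulation in the lumen relative to the epithelium. Use the earliest passage possible, and enter any difference into the model only as an effect that persists without microbes, since equal results would not exclude one in the living colon.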